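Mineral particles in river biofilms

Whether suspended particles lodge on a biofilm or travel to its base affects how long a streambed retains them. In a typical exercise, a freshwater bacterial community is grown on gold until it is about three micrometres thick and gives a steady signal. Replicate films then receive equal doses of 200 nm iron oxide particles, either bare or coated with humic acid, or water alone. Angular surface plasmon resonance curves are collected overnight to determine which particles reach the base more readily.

The most useful early quantity is the minimum reflectivity, R. Iron oxide absorbs and scatters light, so its arrival within roughly 400 nm of the gold should lift the floor of the dip. The resonance angle is ambiguous because particles push it upward while loosening of the film pulls it downward. It may decline for much of the night whether or not particles enter.

Fit the bottom of every dip without rescaling individual curves. Calculate ΔR = R(t) − R(t₀), with t₀ the moment of dosing, and subtract the same quantity for the water control. The treatment with the faster, larger sustained increase, beyond replicate variation, is the better candidate for penetration. The waveguide feature beside the total internal reflection edge is a poor substitute, since it can be faint and vanish during exposure.

This interpretation has little validation across organisms and materials, and rearranged biomass can also increase R. Verify particle depth by confocal microscopy. Where possible, record for one or two days, because an eventual angle above baseline supports accumulation at the base.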